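A microbiologist feeding benzene and nitrate to a dilute community would naturally take nitrite as proof of benzene breakdown. Yet nitrite can appear before any benzene is used, probably because other community members consume vitamins in the medium. Early degradation is overstated.

Likewise, a cell biologist may score non-infectious virus-like particles by the structural protein that pellets from culture fluid. A mutant making no recognisable particles can still give a strong band, probably from protein on membrane fragments. Both assays respond to more than their users intend.

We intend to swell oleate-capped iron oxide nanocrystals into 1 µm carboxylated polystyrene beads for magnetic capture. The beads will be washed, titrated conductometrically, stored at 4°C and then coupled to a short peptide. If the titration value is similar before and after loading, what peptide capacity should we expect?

Again, an inclusive measurement is standing in for one of its parts.

| Measured | Wanted | Also counted |
|---|---|---|
| Nitrite | Benzene use | Probably vitamin use |
| Pelleted protein | Particles | Probably protein on fragments |
| Titrated acid | Couplable carboxyls | Inaccessible groups, possibly including oleate |

Expect less capacity than titration suggests. A steady total could even conceal a loss, with added oleate making up the difference.

Such a loss is known for oleate-capped quantum dots. They lodge at the bead surface, probably masking carboxyls, and can leave a third of the coupling capacity while raising the titrated total. For iron oxide with the same coating this is only a suspicion, but it is enough to distrust both titration and figures from unloaded beads.

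To settle it, test 5 mg each of loaded and unloaded beads in replicate, with no-EDC and solvent-only swelling controls. Activate with EDC/sulfo-NHS, couple excess N-APPA overnight at pH 8, and wash. Release its chromophore with 4 mM TCEP for 45 minutes, remove the beads, and read the pooled supernatant and washes at 343 nm. If the nanocrystals cost you sites, loaded beads should release less per milligram. Use their value as the upper limit for peptide.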